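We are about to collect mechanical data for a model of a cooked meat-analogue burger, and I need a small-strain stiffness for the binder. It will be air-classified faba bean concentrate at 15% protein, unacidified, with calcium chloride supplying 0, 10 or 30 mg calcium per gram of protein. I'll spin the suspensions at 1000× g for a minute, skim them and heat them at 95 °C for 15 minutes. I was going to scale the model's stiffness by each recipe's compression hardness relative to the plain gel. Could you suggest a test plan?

Take the stiffness input from the storage modulus, G′. In this faba system, calcium lowers hardness with no clear change in G′, so your scaling would build in a stiffness loss that the modulus doesn't show.

Split one batch into replicates at your three calcium levels and heat them identically. Find the linear strain range on a rheometer, then record G′ within it at 1 rad/s. Compress matching gels and keep those values as separate, large-deformation data. Photograph cut cross-sections too. Expect bubbles despite the spin, with larger voids at 30 mg than in the plain binder.

Is this sure to work? You can rely on it to show whether hardness tracks small-strain stiffness in your binder. It won't reveal why the gel softens. Trapped air is one possibility and a porous, brittle network is another, so you can't treat the softness as an artifact or count on better degassing to remove it.

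Give the model your measured G′ for small deformations, and check its heavy-compression predictions against the hardness data.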